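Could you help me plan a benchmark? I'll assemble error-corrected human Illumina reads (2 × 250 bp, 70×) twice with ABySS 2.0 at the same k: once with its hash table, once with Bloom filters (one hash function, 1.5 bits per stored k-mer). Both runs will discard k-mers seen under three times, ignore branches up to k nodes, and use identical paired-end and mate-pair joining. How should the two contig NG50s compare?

The comparison depends on whether Bloom filter false positives form branches short enough for the look-ahead to ignore. With one hash function and 1.5 bits per stored k-mer, the false positive rate is 1 − exp(−1/1.5), or about 49%. The assembler finds edges by querying all four possible next k-mers, so each false node has on average about 1.95 apparent successors. False branches reliably die out only when that number is below one, which requires a rate under 25%. At a few percent they almost never reach k nodes, but your setting is far beyond the threshold.

Treating this as a branching process, roughly 90% of false branches will keep growing past k nodes. Each true k-mer has three incorrect possible successors, so roughly 80% of positions will have at least one false branch in a given direction that looks long enough to be real. Extension will stop at these apparent forks almost immediately, and exploring them may also make the run very slow.

Error correction and the three-count threshold will not rescue this, because these false k-mers arise from collisions when the filter is queried and need never appear in a read. Identical paired-end and mate-pair joining will not equalise the results either, since it needs starting sequences long enough to anchor the pairs.

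Expect the Bloom filter contig NG50 to be drastically lower, probably by orders of magnitude, or undefined because the retained contigs cover less than half the genome. The run may not finish at all. For a useful benchmark, aim for a false positive rate of about 5% or less, which takes roughly 20 bits per stored k-mer with one hash function, or 6 to 7 bits with four. Allow extra memory for the counting stages, and check the reported rate before assembling. With that sizing, the two NG50s should be similar.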